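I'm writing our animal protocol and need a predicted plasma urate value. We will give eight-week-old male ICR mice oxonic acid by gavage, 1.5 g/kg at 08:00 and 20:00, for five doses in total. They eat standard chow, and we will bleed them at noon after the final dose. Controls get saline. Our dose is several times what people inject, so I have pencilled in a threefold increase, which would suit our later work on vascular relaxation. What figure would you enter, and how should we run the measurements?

Enter a treated-to-saline ratio of about one, marked as provisional. With one to three days of this oral regimen, ICR mice can show essentially control urate at four hours. Enough uricase seems to remain active that multiplying up from injected doses predicts a rise you may never see.

First, restrict your sources to work matching your species, strain, route, dose, duration, dietary purines and bleed time. Even then, check the figure locally, because support is limited and results are mixed across laboratories.

Second, write in a way to obtain a rise. I would include inosine at 1.5 g/kg in every gavage, expecting only around 120 µM, which barely reaches the normal human range. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg daily can work in Kunming mice. It can also injure the kidneys, so assess them, and determine the fold rise and best bleed time yourself. The two cases differ in too many ways to credit strain alone.

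Third, request pilot animals for saline, oxonic acid, inosine and both compounds. Bleed at about 09:00, 10:00, noon and 16:00. Noon alone cannot distinguish an early peak from no response.

Fourth, prepare the assay. Make stock fresh at roughly 0.5 mg/mL, because an alkaline stock ten times stronger can crystallize over long storage in the fridge. Run standards from below your saline and inhibitor-only values up to about 300 µM, using 5.95 µM per µg/mL, and revise both ends afterward. Dilute plasma at once in ice-cold 5% perchloric acid and measure within a day.

Finally, in the vascular work, judge urate's contribution by comparing the combination against oxonic acid alone. The inosine arm checks for effects of the precursor itself. Test vessels promptly, since plasma urate subsides over one to three days, and measure vessel urate if your explanation depends on it rising there.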